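Fading surface stain on cultured T cells suggests that they are losing the receptor TIM-3. In fact the total can be rising, with much of it held inside, beyond the antibody's reach. A method that works from outside reports only what it can get at.

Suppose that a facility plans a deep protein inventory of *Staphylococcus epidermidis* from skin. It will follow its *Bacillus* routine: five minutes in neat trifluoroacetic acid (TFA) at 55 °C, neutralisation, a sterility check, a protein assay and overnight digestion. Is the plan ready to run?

The acid, like the antibody, has a boundary to cross, and staphylococcal walls differ from those of *Bacillus*. Proteins left inside would be listed as unexpressed. In the related *S. aureus*, this treatment can lose about two-thirds of the peptides found by bead-beating, possibly through incomplete wall disruption, although killing is complete and protein yield looks normal. For *S. epidermidis* the loss is only a suspicion, but neither planned check would expose it.

Lysis must first be validated by identifications in this species. Split one culture and prepare it in triplicate both by TFA and by bead-beating in 2% SDS (0.1 mm silica, three 45-second cycles at 6.5 m/s). Inject equal peptide loads with identical settings, and disable match-between-runs. Keep TFA only if fully cleaved peptide counts and protein coverage are comparable.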